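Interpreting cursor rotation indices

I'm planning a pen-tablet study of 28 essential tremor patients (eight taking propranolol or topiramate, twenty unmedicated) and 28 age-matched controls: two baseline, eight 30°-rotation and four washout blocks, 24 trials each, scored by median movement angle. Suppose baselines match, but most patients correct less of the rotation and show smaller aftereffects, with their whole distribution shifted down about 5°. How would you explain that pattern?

Rotation tasks were developed on steady hands, so I first wonder whether movement angle still reflects intended direction when the pen oscillates. Tremor could deflect a single reach by several degrees, but its phase varies between trials, so it should mostly widen the scatter around a 24-trial median. To mimic this result, it would need to create a 5° directional bias that is absent at baseline and opposes learning afterwards. I find that unlikely.

Could medication do it? Propranolol or topiramate might affect learning or attention, but eight people cannot account for a shift involving most of 28. I would expect the twenty unmedicated patients to show it too.

I also consider whether patients simply re-aim less deliberately. That could reduce correction during rotation, but deliberate aiming is largely dropped once people know the rotation has ended, so it explains smaller aftereffects poorly. I would announce washout and examine its early trials, since a block median blurs the decay.

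I would therefore read this as a real, modest impairment of visuomotor adaptation, including its implicit component, shared broadly across patients. It fits weaker updating from sensory prediction errors, consistent with cerebellar dysfunction in essential tremor, although the task alone cannot localise the deficit.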